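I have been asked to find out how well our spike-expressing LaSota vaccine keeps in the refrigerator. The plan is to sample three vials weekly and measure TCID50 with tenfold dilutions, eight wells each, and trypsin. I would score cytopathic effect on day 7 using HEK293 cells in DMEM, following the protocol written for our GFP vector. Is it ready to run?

I want to count infections, but I would be counting wells that look damaged. Whenever a signal needs a further event after the one of interest, real positives that stop short get recorded as nothing. Fission yeast can do this to a nuclease assay: cut near a dispensable chromosome end, the cells acquire a new end and live, so an efficient enzyme seems idle.

My further event is a visible change in the monolayer. On HEK293, the spike vector may leave only scattered rounded cells, even though the GFP vector reads well. Each well I overlook takes about 25% off the titer, so I could declare the vaccine below specification too soon.

I will change the plan first. I'll seed adherent Vero at 15,000 cells per well in serum-free VP-SFM with glutamine, then add virus next day with 1 µg/mL TPCK-trypsin. On days 4 and 7, I'll score aggregates or monolayer disruption absent from trypsin-treated mocks, with the vaccine itself as my positive control.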